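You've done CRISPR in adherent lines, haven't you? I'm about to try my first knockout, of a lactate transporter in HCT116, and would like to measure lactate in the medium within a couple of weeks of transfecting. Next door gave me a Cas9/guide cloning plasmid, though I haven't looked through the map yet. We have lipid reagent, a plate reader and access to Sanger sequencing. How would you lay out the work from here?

I haven't worked at a bench, but for a two-week deadline I'd assay an edited pool, since validated clones take five to eight weeks.

1. Read the map first. Check for Cas9, the guide cloning site and a puromycin or fluorescent marker.
2. Allow a week to clone and sequence two or three guides against early shared coding exons, plus a non-targeting control. Run a puromycin kill curve meanwhile, if relevant.
3. Transfect at about 70% confluence, using 2.5 µg DNA per well of a six-well plate.
4. After 24 to 48 hours, select for two to three days, typically with 1 to 2 µg/ml puromycin, or sort fluorescent cells. With no marker, cotransfect a resistance plasmid.
5. Around day seven, Sanger sequence across the cut in edited and control cells. Analyse with ICE or TIDE, aiming for at least 70% frameshifts, and confirm protein loss if possible.
6. On days 10 to 14, add fresh medium with dialysed serum, since ordinary serum contains lactate. Sample over one to eight hours with an enzymatic assay, subtract cell-free medium and normalise to cell number.

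Seed single cells from the best pools as a fallback. MCT1 and MCT4 can compensate for each other, so unchanged lactate needn't mean failed editing.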